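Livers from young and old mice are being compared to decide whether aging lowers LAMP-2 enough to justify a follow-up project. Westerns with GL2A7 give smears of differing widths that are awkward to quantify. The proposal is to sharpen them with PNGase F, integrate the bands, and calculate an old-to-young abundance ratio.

Within the linear range, normalized signal is S = k × A, where A is abundance and k reflects antibody recognition. Thus S(old)/S(young) gives the abundance ratio only when k is equal and nonzero in both. For GL2A7 after PNGase F, expect k near zero: the lanes go blank, and the ratio compares background with background.

It follows that quantifying the 40-50 kDa product requires an antibody validated on deglycosylated mouse LAMP-2. Findings on GL2A7 are few and conflicting, so test both antibodies on mock and digested liver before judging the project.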